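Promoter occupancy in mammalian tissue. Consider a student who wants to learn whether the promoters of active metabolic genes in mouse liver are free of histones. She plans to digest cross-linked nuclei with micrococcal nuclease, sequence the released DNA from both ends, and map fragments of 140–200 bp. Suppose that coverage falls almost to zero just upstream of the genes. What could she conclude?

She could conclude only that resistant nucleosomes are scarce. In cross-linked budding yeast and fly S2 cells, many such gaps yield short, histone-associated fragments after light digestion. Mammalian chromatin gives similar fragments, though their link to histones is unproven. If liver behaves likewise, her filter would hide occupied promoters.

She should immunoprecipitate H3 from very light and heavy digests, at least tenfold apart in enzyme, and sequence deeply. She should normalize fragments under 140 bp separately, because pooling swamps them, and report any light-digest peak within the gap as histone-associated DNA.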